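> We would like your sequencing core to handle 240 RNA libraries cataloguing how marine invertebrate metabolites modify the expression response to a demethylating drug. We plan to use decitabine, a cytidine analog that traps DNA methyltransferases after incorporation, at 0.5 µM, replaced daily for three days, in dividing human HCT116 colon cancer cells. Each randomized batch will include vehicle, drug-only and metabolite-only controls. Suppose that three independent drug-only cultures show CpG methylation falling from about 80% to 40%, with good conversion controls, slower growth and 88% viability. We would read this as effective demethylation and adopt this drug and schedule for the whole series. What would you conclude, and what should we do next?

HCT116 cells normally double in roughly 20 hours, so three days allows three or four divisions, or perhaps two under treatment. Complete loss of maintenance methylation over two divisions would take 80% to about 20%. A fall to 40% therefore fits substantial, partial inhibition. Decitabine decays over hours in medium, but daily replacement evidently delivers enough.

Could the fall be misleading? Conversion error is covered by the controls. Selection of a rare, poorly methylated population would require extensive killing or implausibly fast outgrowth, and neither fits 88% viability with slower growth. Saturation could hide enhancing metabolites, but 40% leaves room to move in both directions. The demethylation stands.

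The harder question is whether the same dose means the same treatment once a metabolite is added. Decitabine must be taken up, phosphorylated and incorporated during replication. If two divisions each retain about 70% of methylation, a metabolite that permits only one leaves about 57% instead of 40%. It would appear to suppress many drug-induced genes simply by slowing growth. Marine natural products are known to include many cytostatic compounds, so this risk is realistic. Metabolite-only expression controls cannot correct it, because methylated genes stay silent in those cultures at either growth rate. Changing drugs would not remove it either, since other methyltransferase inhibitors also depend on dilution through replication.

Trapped enzyme also damages DNA, so some expression changes will probably reflect stress even in viable cells. That would undermine a claim that every interaction acts through methylation. The stated aim, however, is to catalogue modifiers of the response to a drug, and damage signalling is part of that response. It limits the interpretation without disqualifying the schedule.

Effective demethylation can be concluded with high confidence, and the series should proceed with this drug and schedule as a catalogue of decitabine responses. At each harvest, cells should be counted and an aliquot frozen for DNA, so that methylation can be measured for the hits, separating metabolites that change the amount of demethylation from those that change the response to it.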